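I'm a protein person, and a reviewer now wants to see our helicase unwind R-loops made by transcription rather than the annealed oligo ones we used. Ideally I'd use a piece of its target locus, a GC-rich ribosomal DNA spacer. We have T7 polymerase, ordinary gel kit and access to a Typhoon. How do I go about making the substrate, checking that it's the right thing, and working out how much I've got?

I'd transcribe a supercoiled plasmid, which holds R-loops well.

1. Clone 0.5 to 1 kb of spacer behind a T7 promoter, oriented to make G-rich RNA. Use mouse Airn as a positive control.
2. Transcribe 2 µg in 50 µL with 0.5 mM NTPs for 30 minutes at 37 °C, including a little Cy5-UTP.
3. Add NaCl to 0.5 M, trim free RNA with 1 µg/mL RNase A for 15 minutes, then use proteinase K, phenol extraction and gel filtration.
4. Run on 1% agarose without dye, scan Cy5, then post-stain. Expect a shifted, Cy5-positive plasmid that reverts with RNase H.
5. Multiply the shifted DNA fraction by total plasmid concentration, measured against standards.

Follow unwinding as Cy5 leaving the plasmid. Include no-ATP and ATPase-dead controls, because leftover RNase can mimic activity.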